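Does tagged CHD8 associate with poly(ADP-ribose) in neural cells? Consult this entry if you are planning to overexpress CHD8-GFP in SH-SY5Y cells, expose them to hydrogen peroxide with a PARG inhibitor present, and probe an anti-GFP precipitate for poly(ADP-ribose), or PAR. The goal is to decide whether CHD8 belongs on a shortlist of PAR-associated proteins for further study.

Striking CHD8 off the list because of a blank lane could discard a real association, since a bait can reduce the amount of polymer available. Overexpressed CHD6 does so in peroxide-treated HEK293 and A549 cells, even when degradation by PARG is inhibited. Its relative CHD4 does not in A549 cells, so family membership cannot predict what CHD8 will do.

To find out, incubate CHD8-GFP and GFP-only cells for 1 hour with 5 µM PARG inhibitor, with and without 1 mM peroxide in medium. Probe whole lysates for PAR, GFP and a loading control. If the GFP-only cells show no induction, fix the treatment first. Where transfection is inefficient, stain for PAR and assess only GFP-positive cells, because untransfected cells can mask a drop.

When induction is similar, try the co-immunoprecipitation, and accept a negative only with clearly induced PAR in its input. When it is much lower with CHD8, incubate PARG-inhibited extract with biotin-PAR on streptavidin beads, wash and blot for GFP. Include CHD4 as a positive control, and shortlist CHD8 as associating with supplied PAR if its recovery exceeds both the biotin-only and GFP-only controls.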